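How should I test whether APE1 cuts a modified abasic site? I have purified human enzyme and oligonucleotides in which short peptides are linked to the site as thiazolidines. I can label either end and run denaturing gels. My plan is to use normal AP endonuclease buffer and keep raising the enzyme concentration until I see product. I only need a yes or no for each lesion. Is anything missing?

You are missing a second buffer. In the normal one, these adducts can withstand micromolar APE1, yet about 20 nM can cut them under nucleotide incision conditions. Low magnesium accounts for most of the difference.

**Make both mixes.** Start from 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. For the standard mix, add 20 mM HEPES-NaOH pH 7.5 and 10 mM MgCl2. For the other, add 30 mM HEPES-NaOH pH 6.8 and 0.1 mM MgCl2. Total up the EDTA from your stocks, since very little will mop up that magnesium.

**Anneal at the last moment.** Give 60 fmol of 5′-labelled strand and 200 fmol of complement per 10 µl reaction ten minutes at 4°C. Duplex formation speeds reversion to the free abasic site.

**Vary time as well as enzyme.** Try 0.1 to roughly 600 nM at 30°C, stopping samples at 0, 5, 10, 20, 30 and 40 minutes. Once more APE1 stops helping, incubate longer. A slow step after binding seems to set the pace.

**Run controls.** The adduct should persist in low magnesium without APE1, and with APE1 if 10 mM EDTA replaces the metal. Add plain abasic and undamaged duplexes.

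**Measure what disappears.** Resolve by 20% urea-PAGE and divide adduct signal by total lane signal. Product alone misleads, because free abasic DNA gives the identical band. Fit ln(fraction remaining) against time, treating distinct phases separately, to obtain slope −k and half-life 0.693/k.

**Swap the label.** With a 3′ label, true incision gives an adduct-bearing fragment that runs slower than the abasic product. This also catches an exonuclease stalling at the lesion.

Answer yes when you see that fragment and loss beyond controls. Answer no only when both mixes fail with plenty of enzyme and time while the abasic control is cleaved. Always quote the buffer. The concentrations come from one short adduct in one sequence, so find your own plateau.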